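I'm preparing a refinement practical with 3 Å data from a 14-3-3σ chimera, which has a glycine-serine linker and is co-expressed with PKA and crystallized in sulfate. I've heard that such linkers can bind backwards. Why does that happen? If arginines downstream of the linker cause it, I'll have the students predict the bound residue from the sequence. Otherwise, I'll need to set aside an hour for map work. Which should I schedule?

The cause isn't known, and the observation comes from a single low-resolution structure. PKA may phosphorylate a linker serine with downstream arginines, making a site that looks normal backwards. Alternatively, the apparent phosphate could be sulfate beside an unphosphorylated linker held by packing. Other peptides bind normally with the same linker and kinase, so arginines alone predict nothing.

Schedule the map work, which serves under either explanation. Have students omit the peptide, display symmetry mates, and count from the conserved tryptophan into each groove. In weak density, have them refine each candidate identically both ways and compare omit maps.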